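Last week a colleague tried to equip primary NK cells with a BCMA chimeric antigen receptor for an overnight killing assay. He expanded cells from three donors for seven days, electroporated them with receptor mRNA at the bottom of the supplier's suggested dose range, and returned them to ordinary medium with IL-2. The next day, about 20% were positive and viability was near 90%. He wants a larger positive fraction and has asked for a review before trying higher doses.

Most people would first try a higher dose, and here that is the right choice.

Dose escalation is a poor first move when NK cells are being transduced with a BaEV lentiviral vector. Those particles must engage surface receptors, and ordinary medium is thinner than is best for their delivery. In that setting, 24 hours in medium brought to about 3 centipoise with methylcellulose helps more than extra vector. This colleague, however, is electroporating mRNA. It enters through pores opened by an electrical pulse, with no viral particle or entry receptor involved, so he has no reason to thicken anything. His low starting dose and good viability leave room for a normal titration.

1. He should check that the mRNA is intact and confirm its concentration, using RNase-free materials throughout.

2. He should wash the cells and resuspend them in the recommended electroporation buffer, keeping cell number and volume constant.

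3. For each donor, he should test the present dose alongside two or three higher doses within the supplier's range. A pulse without RNA will show background staining and damage from the procedure, while GFP mRNA will provide a delivery control.

4. He should apply the same pulse programme to every sample and promptly return the cells to warm medium containing IL-2.

5. The next day, he should measure viability, percentage positive, staining intensity and the number of live positive cells. An early reading is appropriate because expression from mRNA fades within days.

6. He should choose the lowest dose that supplies enough healthy positive cells and run the killing assay while expression remains high. Mock-electroporated cells and BCMA-negative targets will help separate receptor-directed killing from natural NK activity.

If both GFP and receptor expression remain low, he should adjust the pulse settings next. If only the receptor remains low, he should examine its transcript and the staining reagent. His proposed titration can go ahead.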